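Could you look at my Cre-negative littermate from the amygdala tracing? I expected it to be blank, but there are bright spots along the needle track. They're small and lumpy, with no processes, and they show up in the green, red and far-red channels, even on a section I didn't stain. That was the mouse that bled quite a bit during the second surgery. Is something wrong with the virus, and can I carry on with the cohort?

From your description, this is almost certainly autofluorescence from the bleed, and you can carry on with the cohort. Macrophages and microglia clear blood and damaged tissue along the track, filling with lumpy pigment that glows across many channels. Rabies-labelled neurons would have smooth cell bodies and dendrites, and would be bright mainly in the reporter's channel. Seeing the spots without staining also rules out your antibodies.

A short check will let you record this as a clean control:

1. Image the track at 20x or 40x with your experimental settings, including a channel with no fluorophore in it. Anything granular that also lights up that channel is debris.
2. Look through the amygdala for neuron-shaped cells confined to the rabies channel. Use the same antibody amplification as in your experimental brains, since it can reveal faint cells.
3. Scan a few major input regions, such as the midline thalamus and insular cortex. These should be essentially blank.

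If you do find a few real neurons at the injection site, that is common and usually reflects slight Cre-independent TVA expression. Count them as your local background. Dozens of neurons, or distant labelling, would justify rechecking the genotype and injecting rabies without helper. Labelling in that animal would point to unpseudotyped virus, while a blank result would point to helper leak, which dilution usually reduces.

The main practical risk is that the same debris in your Cre-positive mice could pass for double-labelled starter cells. Keep a spare channel empty, and require each starter to have a neuronal shape, a DAPI-stained nucleus and no signal in that channel. Save images from this mouse as a reference for whoever does the counting.

If the spots get in the way, TrueBlack or 0.1% Sudan Black B in 70% ethanol will suppress much of the glow. Try a spare section first, because both can dim real signal and Sudan Black adds far-red background.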